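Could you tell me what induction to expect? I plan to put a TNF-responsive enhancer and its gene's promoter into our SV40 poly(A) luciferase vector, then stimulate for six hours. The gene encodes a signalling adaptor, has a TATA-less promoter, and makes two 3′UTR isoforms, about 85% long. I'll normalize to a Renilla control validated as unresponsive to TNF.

A normalizer that moves with treatment would be the usual worry, but yours is validated. The difficulty is that light reports two successive processes, and your design fixes one near its maximum. Any stimulus acting on that process then has nothing left to raise.

Those processes are transcription and 3′ end cleavage. Expect enhancer-dependent induction if transcription rises. But an enhancer can also yield more mature mRNA purely through better cleavage at a weak site, which your scarce short isoform suggests you have. Since SV40 already processes nearly everything, that enhancer would give a flat or even lower signal and seem dead. I can't tell beforehand which kind you have.

Build the native promoter with and without enhancer, ending each in either SV40 or about 100 bp spanning the proximal polyadenylation site. Transfect all four in equimolar amounts, with and without TNF. A processing effect should give a larger enhancer gain with the proximal site. Then perturb the endogenous enhancer and measure isoform proportions alongside total mRNA under TNF, since the total may barely move.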